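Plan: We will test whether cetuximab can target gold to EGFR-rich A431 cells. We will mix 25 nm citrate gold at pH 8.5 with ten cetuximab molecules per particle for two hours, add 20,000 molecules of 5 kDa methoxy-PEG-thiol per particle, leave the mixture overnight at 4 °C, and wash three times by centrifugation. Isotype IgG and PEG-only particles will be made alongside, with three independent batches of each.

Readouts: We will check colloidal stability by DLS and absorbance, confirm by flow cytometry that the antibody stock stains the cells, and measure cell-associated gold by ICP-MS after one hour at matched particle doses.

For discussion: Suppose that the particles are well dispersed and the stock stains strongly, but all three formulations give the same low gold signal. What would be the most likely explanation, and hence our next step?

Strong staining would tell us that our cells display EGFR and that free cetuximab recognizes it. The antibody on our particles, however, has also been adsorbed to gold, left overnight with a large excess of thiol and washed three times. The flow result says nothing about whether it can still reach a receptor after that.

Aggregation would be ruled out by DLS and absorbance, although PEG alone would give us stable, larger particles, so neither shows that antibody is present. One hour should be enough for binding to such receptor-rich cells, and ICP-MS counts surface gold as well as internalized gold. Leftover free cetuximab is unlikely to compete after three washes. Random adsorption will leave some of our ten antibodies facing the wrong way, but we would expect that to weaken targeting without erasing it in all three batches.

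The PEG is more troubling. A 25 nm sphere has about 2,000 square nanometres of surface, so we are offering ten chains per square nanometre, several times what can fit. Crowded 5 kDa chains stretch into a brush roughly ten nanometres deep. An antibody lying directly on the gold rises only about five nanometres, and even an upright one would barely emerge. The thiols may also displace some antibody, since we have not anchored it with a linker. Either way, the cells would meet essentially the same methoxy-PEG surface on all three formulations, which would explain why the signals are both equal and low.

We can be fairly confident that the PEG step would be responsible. Burial, however, assumes that the antibody keeps its place while the brush forms. Is that a safe assumption? Each PEG chain makes a strong bond to gold, while cetuximab relies mostly on weaker contacts that can break and reform. With two thousand thiols per antibody and a whole night to exchange, those contacts could be replaced one at a time until the protein comes away. A brush might leave a few upright antibodies able to bind, but stripping would readily explain a complete match with the PEG-only control.

Our leading explanation is therefore that the thiol displaced cetuximab and we washed it away. Laboratories differ on how much adsorbed antibody survives such treatment, so we should test this before rebuilding anything. We would release any protein from the washed particles with DTT and hot SDS and quantify it on a gel against standards. If it is gone, we would couple both antibodies to a sulfur-terminated PEG linker before adding them to gold, giving them the same grip as the backfill.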